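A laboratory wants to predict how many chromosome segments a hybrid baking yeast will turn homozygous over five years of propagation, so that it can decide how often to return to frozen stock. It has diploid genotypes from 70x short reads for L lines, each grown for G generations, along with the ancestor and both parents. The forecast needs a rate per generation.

Observed runs comprise T real tracts and F miscalls, so the naive rate, (T + F)/(LG), inflates the forecast. Errors in shared reads can span two or three SNPs even at this depth, but rarely span many. Requiring more markers therefore shrinks F. Start at ten before merging, a thinly supported default, and calibrate by sequencing complete tetrads from several lines. Choose the lowest cutoff at and above which every tested tract segregates 4:0. With N tracts passing, forecast from N/(LG), recognizing that this omits real short tracts.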